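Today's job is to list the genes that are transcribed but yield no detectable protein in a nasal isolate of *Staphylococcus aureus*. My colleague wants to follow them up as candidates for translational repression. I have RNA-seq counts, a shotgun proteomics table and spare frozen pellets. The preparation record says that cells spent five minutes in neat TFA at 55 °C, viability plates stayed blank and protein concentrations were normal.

Acid alone was used on *S. aureus*, which can cost roughly two-thirds of peptide identifications even when killing and yield look fine. Subtracting one table from the other could make preparation losses look like repression. The loss is uncertain for this isolate, so I will divide one culture's pellets between TFA and bead-beating, three preparations each. Keeping peptide loads and acquisition identical, with match-between-runs disabled, I will compare fully cleaved peptides, coverage and precision. If beads clearly win, I will redo the proteomics before naming any candidates.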